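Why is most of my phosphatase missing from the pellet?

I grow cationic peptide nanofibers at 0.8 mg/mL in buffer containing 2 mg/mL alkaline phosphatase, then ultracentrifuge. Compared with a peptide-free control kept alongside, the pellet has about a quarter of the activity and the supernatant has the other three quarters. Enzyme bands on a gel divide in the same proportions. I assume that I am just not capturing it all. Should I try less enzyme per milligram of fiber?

Your two fractions add up to the full activity of the control, and the activity follows the protein. That means the enzyme works normally wherever it ends up, and incomplete capture is the right reading.

Growing fibers around an enzyme causes trouble when the still unassembled peptide inhibits it. In that case activity goes missing from the total, and the remedy is to make the fibers first and remove leftover monomer before adding enzyme. You have no missing activity, so keep your present procedure and optimize the binding.

1. Hold the peptide at 0.8 mg/mL and try phosphatase at 0.1, 0.25, 0.5, 1 and 2 mg/mL. Give each concentration its own peptide-free control with the same buffer, time and temperature.
2. Grow the fibers as before. Spin an aliquot for five minutes at 8,000 g. A pellet at this speed suggests precipitation, particularly if fibers alone give none.
3. Ultracentrifuge the rest, save the supernatant, and resuspend the pellet in a known volume. Measure enzyme protein and total activity in both, correcting for the aliquot you removed.
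4. Divide total pellet activity by total control activity to get recovery. To get milligrams of active enzyme per milligram of fiber, divide pellet activity by the product of free-enzyme specific activity and fiber mass.
5. Choose the highest input that leaves little enzyme in solution and causes no precipitation. If capture stays poor even at low input, check that the enzyme is negatively charged at your pH, and try a lower ionic strength.
6. Wash the chosen preparation with up to 300 mM salt to see whether activity stays attached, and repeat with an independent peptide batch.

If the fibers are simply saturated, lowering the input should raise the fraction captured, although it will not raise the amount each milligram of fiber can hold.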